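A fly geneticist naturally assumes that two different silencing hairpins giving one result have confirmed a gene's role. Yet in neurons, even a hairpin with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery. The second hairpin may just repeat the artifact.

Similarly, a prime editor's nicking enzyme can lower a reporter's protein merely by being targeted to the gene, through an unknown mechanism. A non-targeting guide misses this, so editing is overstated. Each usual control leaves out the imposition along with the intended action.

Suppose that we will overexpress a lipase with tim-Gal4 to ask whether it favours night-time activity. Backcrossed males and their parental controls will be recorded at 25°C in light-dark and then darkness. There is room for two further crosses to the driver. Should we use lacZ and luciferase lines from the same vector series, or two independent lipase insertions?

All the lipase flies would share a burden that the parental controls lack, and a shared burden can give reproducible effects with no specificity. Extra insertions are thus like the second hairpin, while undriven flies resemble the guide that never arrives. Agreement could falsely establish a lipase function.

Take the first option. Unrelated proteins expressed with tim-Gal4 can shift day/night activity while period and rhythm strength remain intact, perhaps by disturbing protein homeostasis, though that is untested. Match copy number and insertion site, include each UAS-only line, and record about 32 flies per genotype for five light-dark days and at least four dark days. Calculate (day − night)/(day + night) separately for each condition. The lipase must differ from both unrelated proteins and its parental controls before the shift is called specific.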